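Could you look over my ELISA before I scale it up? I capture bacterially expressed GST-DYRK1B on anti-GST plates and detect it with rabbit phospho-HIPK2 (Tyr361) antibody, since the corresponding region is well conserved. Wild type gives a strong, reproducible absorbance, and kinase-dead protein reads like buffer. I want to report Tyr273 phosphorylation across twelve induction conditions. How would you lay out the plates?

Give your first plate to testing a Y273F mutant, and hold off labeling the readout as Tyr273 until you have the answer. Your kinase-dead wells lack autophosphorylation at all positions, so they cannot tell you which phosphate generates the color.

There is a concrete reason for care. This antibody has a history of use for Tyr321 of the sister kinase DYRK1A, yet it binds the Y321F protein made in bacteria. Other phosphotyrosines are the likely cause. Their share of the wild-type signal is unknown, and only your own controls will show what happens with DYRK1B on a plate.

1. Grow, induce and purify wild type, kinase-dead and Y273F in the same way.
2. Capture a dilution series of each. Assign parallel wells to each candidate phospho-antibody, a general phosphotyrosine antibody and an antibody for total DYRK1B. Judge candidates by these wells, whatever their labels promise.
3. Within the linear range and at matched capture, calculate (phospho absorbance − kinase-dead phospho absorbance) / blank-corrected total absorbance. Leave out wells whose total is close to blank.
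4. Reject site specificity for any antibody that reads Y273F above background. Do not treat wild type minus Y273F as the Tyr273 portion, because the mutant may phosphorylate its other sites at a different rate.
5. Accept a negative Y273F reading only when that protein demonstrably autophosphorylates elsewhere, for example in the general phosphotyrosine wells. An inactive mutant would be negative with any of these phospho-antibodies.
6. If no candidate passes clearly and you need the position, submit the protein for tandem mass spectrometry.

Then run your twelve conditions. With an antibody that passes, you can reasonably report Tyr273 phosphorylation in this system. Without one, name the reagent and report tyrosine autophosphorylation at unidentified sites, which still helps you find conditions that yield active kinase.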